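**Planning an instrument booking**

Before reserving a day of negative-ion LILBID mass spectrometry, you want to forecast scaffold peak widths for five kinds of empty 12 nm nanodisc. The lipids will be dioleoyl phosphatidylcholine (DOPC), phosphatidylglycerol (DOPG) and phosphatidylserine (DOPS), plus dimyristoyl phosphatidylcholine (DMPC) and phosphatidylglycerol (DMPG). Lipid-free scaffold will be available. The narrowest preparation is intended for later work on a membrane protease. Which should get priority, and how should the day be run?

A quick ranking by headgroup would put the three anionic lipids last as the stickiest, and so drop the best candidate, DMPG.

1. **Forecast from headgroup and chains together.** Allow about 20 lipids per scaffold monomer for DOPC, DOPG and DOPS, a similar number for DMPC, and roughly half that for DMPG. These figures come from peak width. Chances are that longer or less saturated chains help phosphatidylglycerol remain bound, so do not treat DOPG as a substitute for DMPG.
2. **Convert to widths.** Multiply each count by the lipid's mass and add the bare scaffold width. The added width is around 16 kDa for the dioleoyl lipids, 14 kDa for DMPC and 7 kDa for DMPG.
3. **Run size exclusion beforehand.** Mixed disc populations make the comparison unreliable.
4. **Prepare matching samples.** Discs at 30–50 µM in 50 mM ammonium acetate, pH 6.8, work well.
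5. **Set the laser once.** Turn the energy up until scaffold monomers with resolved lipid adducts emerge, then keep it constant so that differences reflect the lipid. Reject preparations showing scaffold trimers or tetramers, as these indicate faulty assembly.
6. **Check the forecast.** Take full widths at half maximum on a mass axis and compute N = (width with lipids − bare width) / lipid mass. Note the centroid shift as well if you want an average load, because width reports spread.
7. **Validate with the protease.** The numbers above are for empty discs. Inspect the loaded-disc peaks and test activity and oligomeric state, since a lipid can change how a protein associates.
8. **Allocate the time.** Measure DMPG and DMPC first, and take DMPG forward unless the protease needs phosphatidylcholine or is already resolved in it.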